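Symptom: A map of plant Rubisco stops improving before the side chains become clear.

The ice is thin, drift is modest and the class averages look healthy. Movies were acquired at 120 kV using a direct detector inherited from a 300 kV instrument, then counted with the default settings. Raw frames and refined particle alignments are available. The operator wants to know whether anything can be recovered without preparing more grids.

Possible cause: Counting software commonly assigns each electron to its centre of mass. At 120 kV, roughly a quarter of events can span five or more pixels. Their faint tails, probably from backscattering, pull that centre away from the impact. The brightest pixel locates them better, and sharing the count across the footprint gives better maps still.

Remedy:

1. Gain-correct and threshold the sparse raw frames, then group connected pixels into events.
2. Build half-maps for each event size with equal event counts and identical particles and alignments. Set the cutoff where the Fourier shell correlation (FSC) worsens sharply, starting from five pixels.
3. Keep sub-pixel centroids below the cutoff.
4. For every other event, add 1/N to each of its N pixels. This is the essential change, because it suppresses fine-scale noise from badly located electrons. Extra weighting adds little. You can tune the shares as I^p/ΣI^p, with I the pixel intensity, but begin with the uniform choice, p = 0.
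5. If your format only stores points, record and flag the brightest pixels of large events instead. Before summing the two images, multiply the large-event image's Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS is the noise power spectrum, and SNR = 2FSC/(1 − FSC) at equal counts.
6. Using all events and fixed alignments, plot the new SNR divided by the centroid-only SNR. Look for a ratio rising above one towards Nyquist. Knife-edge measurements can be too unstable for this check.
7. Repeat processing from motion correction, since cleaner images also align better.

Limits: Expect a small resolution gain with fixed alignments and sometimes a few tenths of an ångström after reprocessing. Experience covers only one detector model, so confirm the ranking on yours. Chromatic aberration may still limit the map.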